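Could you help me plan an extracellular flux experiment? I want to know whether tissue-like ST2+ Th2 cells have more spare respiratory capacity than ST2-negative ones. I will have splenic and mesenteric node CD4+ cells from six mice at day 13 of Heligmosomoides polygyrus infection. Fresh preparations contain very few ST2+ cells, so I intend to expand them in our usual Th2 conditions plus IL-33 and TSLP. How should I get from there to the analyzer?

First, remove anti-CD3/CD28 from your expansion. Your cells are already primed, and those antibodies leave ST2+ cells both rarer and fewer, even in IL-33, so you could run short after sorting.

Use five days in human IL-2 (100 U/mL) plus mouse IL-33 (25 ng/mL). Skip IL-4 and anti-IFN-γ, and either drop TSLP or pair it with IL-25, both at 25 ng/mL. Pilot this to confirm GATA3+ST2+FOXP3− yield. Then sort ST2+ and ST2-negative fractions, with the TSLP receptor standing in for GATA3, and load equal viable numbers.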